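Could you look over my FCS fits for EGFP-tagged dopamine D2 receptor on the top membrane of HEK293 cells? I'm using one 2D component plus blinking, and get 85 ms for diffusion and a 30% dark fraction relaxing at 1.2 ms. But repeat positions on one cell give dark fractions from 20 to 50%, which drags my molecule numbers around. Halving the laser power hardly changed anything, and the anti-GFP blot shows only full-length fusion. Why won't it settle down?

Your 1.2 ms term probably isn't blinking, which should be consistent between positions and usually responds to power. It is more likely absorbing one of these:

1. Most likely, receptor is diffusing inside the cell. The focus is about 2 µm deep, so each spot includes a different amount of receptor on internal membranes, which also blots as full length. Fit slow 2D plus fast 3D diffusion, multiplied by a photophysics term starting near 5 to 10 µs. N times the slow fraction estimates surface number, assuming equal brightness. Choose dim cells, measure over the nucleus, and focus for maximum counts per molecule.
2. Surface diffusion is heterogeneous. Try an anomalous fit, fixing blinking from cytosolic EGFP at the same power. However, 1.2 ms is too fast for lateral receptor diffusion.
3. The membrane is moving vertically. Switch off fans and perfusion, and compare the bottom membrane.

Start by doubling the pinhole diameter, which lengthens diffusion times but barely affects blinking. Then take a z-series in 0.2 µm steps. A fraction growing inward suggests intracellular signal, while growth on both sides suggests motion. If N still wanders, use z-scan FCS for density.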